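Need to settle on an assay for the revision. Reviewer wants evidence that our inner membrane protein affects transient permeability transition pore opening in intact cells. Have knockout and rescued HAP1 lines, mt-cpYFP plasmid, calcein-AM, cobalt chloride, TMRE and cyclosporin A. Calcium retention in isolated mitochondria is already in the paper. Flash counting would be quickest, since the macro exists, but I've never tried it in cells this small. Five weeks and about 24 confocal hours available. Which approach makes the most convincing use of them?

I'd use calcein-cobalt with TMRE, comparing knockout and rescue with and without cyclosporin A. Calcein loss demonstrates permeability, while TMRE shows whether events reverse. Skip flash counting, because cpYFP is pH-sensitive and its link to the pore is disputed. An inner membrane knockout can also suppress the pH flash while depolarizations continue. That may not apply to yours, so if you do add flashes, check by recording TMRE simultaneously and reporting both drop frequency and the fraction of drops with a flash.

1. Spend week one and four confocal hours on loading. Plate on coated glass and start with 1 µM calcein-AM and 1 to 2 mM cobalt chloride for 15 to 30 minutes at 37°C in HEPES-buffered saline. Wash, then image in 10 to 20 nM TMRE after equilibration. The nucleus should be dark, and 1 to 2 µM ionomycin with calcium present should quench the mitochondria.
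2. Use weeks two to four for four independent four-hour sessions. Include parental cells if available, and give 1 µM cyclosporin A or vehicle from 30 minutes beforehand. Match ploidy, since HAP1 cells become larger when they turn diploid.
3. Make calcein loss rate the primary endpoint, imaging several fields every minute for 20 minutes. It accumulates brief openings without requiring you to resolve single mitochondria. Cyclosporin-sensitive loss while TMRE is retained supports transient opening.
4. Record TMRE in fresh fields at one or two frames per second for three minutes, counting drops that recover. Keep the light low, and check unscanned fields for bleaching and light-induced opening.
5. Keep the last week and four hours for repeats. Analyse blind, with each experimental day as a replicate.

Cyclosporin also inhibits dye efflux pumps, so normalize each cell to its starting signal. A genotype difference that rescue reverses and cyclosporin suppresses would pair well with your calcium retention data.

If basal opening is too slow, add a mild calcium challenge, titrating from about 100 nM ionomycin. If calcein loading fails, fall back on cyclosporin-sensitive TMRE flickers, ideally confirmed by cyclophilin D knockdown, and describe that evidence as indirect.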